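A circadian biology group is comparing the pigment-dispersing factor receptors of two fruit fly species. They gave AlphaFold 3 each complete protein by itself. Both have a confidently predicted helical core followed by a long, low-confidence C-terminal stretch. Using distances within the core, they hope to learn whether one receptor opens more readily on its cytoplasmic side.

A long, flexible tail is tethered beside an empty effector site. The predictor must put that tail somewhere, and it has learned from structures in which protein segments occupy this site. It can therefore use the tail as a stand-in for G protein and build the helices around it, however low the tail's pLDDT.

It follows that two species could differ in predicted opening merely because one tail gets inserted more often. Since this bias enters during prediction, the remedy must change the input.

Note which existing models have an occupied cavity. Trim both sequences at equivalent positions just beyond helix 8, and generate about 100 fresh models each. Verify that this helix survives and that shifting the boundary changes little. Compare intracellular Cα spacings, such as generic positions 3.50 to 6.36 and 5.58 to 8.47, before and after trimming.

A species gap that vanishes implicates the tails, while one that remains is a hypothesis for a conformational sensor. Evidence for insertion is limited, so this comparison also checks whether it matters in flies.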